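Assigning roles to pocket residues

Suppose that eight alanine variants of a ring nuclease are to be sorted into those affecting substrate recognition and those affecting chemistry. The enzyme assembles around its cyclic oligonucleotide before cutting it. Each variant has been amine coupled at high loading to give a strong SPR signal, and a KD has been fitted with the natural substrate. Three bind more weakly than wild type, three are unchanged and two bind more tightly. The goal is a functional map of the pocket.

These constants cannot yet support a map, because each may mix binding with catalysis. Closely packed subunits can assemble and cut the substrate, and the loss of products is fitted as dissociation. With fast product release,

KD,app ≈ (koff + f × kcat)/kon,

where f is the share of bound substrate in active oligomers. When koff is small, even slow cutting can make wild type look weaker by an order of magnitude or more. A variant that merely loses activity then seems to gain affinity, while one impaired in both respects may seem unchanged.

First establish the wild-type baseline. Make about six surfaces of decreasing density and test both the substrate and an analogue whose resistance to cleavage has been verified by HPLC. Follow the substrate's KD down to its plateau, and check that the analogue gives that value throughout. This also tests whether the effect, for which evidence is narrow, applies to this enzyme.

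Then compare all variants using the analogue, and assay cleavage separately. Assign a role in recognition where analogue binding weakens, and suspect one in catalysis or assembly where only cleavage suffers.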